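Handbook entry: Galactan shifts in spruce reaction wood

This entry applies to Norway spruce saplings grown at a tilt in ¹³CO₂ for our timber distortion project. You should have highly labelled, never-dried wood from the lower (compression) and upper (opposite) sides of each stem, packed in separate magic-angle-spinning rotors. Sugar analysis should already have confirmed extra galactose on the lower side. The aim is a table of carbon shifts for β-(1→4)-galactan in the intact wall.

Use cross-polarisation proton-driven spin diffusion (CP-PDSD) and subtract opposite-wood slices, provided step 1 shows broad lines. Compression-wood galactan is relatively immobile and disordered even when never dried, so INADEQUATE tends to give only fragments.

1. Compare 1D CP with direct-polarisation spectra at 2 s and 20 s delays, because the evidence comes from one pine species. If sharp galactan signals are favoured at 2 s, use direct-polarisation INADEQUATE instead.
2. Record and process CP-PDSD identically for both woods, with 30 ms mixing. This keeps cross peaks mostly within one residue.
3. Extract slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose, since C4 is the most distinctive carbon.
4. Calculate compression slice − k × opposite slice to suppress overlapping cellulose. Start with k matching cellulose C4 at 89 ppm, then vary it and keep only peaks that stay in position.
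5. Look for a full galactose pattern in each difference. Report shifts without amounts, because opposite wood contains some galactan and differs in other polymers.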